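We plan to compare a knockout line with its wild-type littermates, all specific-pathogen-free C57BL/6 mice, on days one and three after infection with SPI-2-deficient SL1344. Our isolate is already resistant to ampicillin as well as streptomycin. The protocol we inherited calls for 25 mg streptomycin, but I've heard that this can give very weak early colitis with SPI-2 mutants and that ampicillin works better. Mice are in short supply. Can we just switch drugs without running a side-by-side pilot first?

Yes. Your mice, strain and time points are all ones for which ampicillin is the right default.

What you heard is correct. Following streptomycin, SPI-2-deficient Salmonella can reach high numbers yet provoke very little inflammation at 24 hours, although its SPI-1 invasion system is intact. Day-one fecal lipocalin-2 is about 100-fold higher following ampicillin. Cecal pathology is stronger too, and colonization holds up better through day four. This matters for your comparison, since a knockout has little room to look protected when its controls are scarcely inflamed.

The day-one gap depends on the microbiota and vanishes in germ-free animals. The best bet is that it comes down to the identity of the surviving commensals, more than their abundance. Higher early SPI-1 expression after ampicillin likely plays a part, though what sets that off is unclear.

Run the experiment this way:

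1. Give knockouts and littermates the same single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Keeping to littermates controls for microbiota differences between colonies.
2. Wait 24 hours, and collect feces for baseline lipocalin-2 just before infecting.
3. Gavage 5 × 10^7 CFU. Be sure to use the resistant isolate, as leftover drug might hold back a sensitive one.
4. On day one, measure both fecal CFU and lipocalin-2, because counts cannot tell you whether there is colitis. Repeat on day three.
5. Read the wild-type controls first. On day one they should carry about 10^9 CFU/g, with lipocalin-2 near 10,000 ng/g against a working threshold of 200 ng/g. If they are colonized but uninflamed, review the pretreatment before interpreting genotype.

The exact gain may depend on your colony's flora, but these measurements confirm inflammation within the experiment itself. A small persistence pilot would be called for if you went past day four. Since you stop on day three, switch to ampicillin and go straight to the comparison.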